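Why would two unconnected neurons get a top score for connection? Because the score, mutual information, measures how well one cell predicts the other, and predicting silence counts too. Pairs that fire in opposition crowd the list of supposed excitatory links. Any score with two ways of rising can promote the wrong candidates.

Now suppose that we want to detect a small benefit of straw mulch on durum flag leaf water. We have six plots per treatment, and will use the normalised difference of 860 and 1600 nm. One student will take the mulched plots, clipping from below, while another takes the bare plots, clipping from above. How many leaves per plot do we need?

Before counting leaves, ask whether our score also has two ways of rising, with one treatment getting more of the unwanted one. Replication cannot average that away. Leaf face does here what opposed firing does for neurons, and mulch will collect the credit. More leaves will only make us surer of a benefit that may not exist.

You couldn't guess the direction, so learn it. The underside of a wheat flag leaf is brighter in the near-infrared and darker near 1600 nm, and therefore scores wetter. The strong water bands point the opposite way, so we're probably seeing structure or composition. Run a pilot on both faces in both treatments, and test your index for face bias. Then fix one face, or use water thickness from the PROSPECT leaf model, where no bias is detectable. Calculate your sample size from that measure's variance.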